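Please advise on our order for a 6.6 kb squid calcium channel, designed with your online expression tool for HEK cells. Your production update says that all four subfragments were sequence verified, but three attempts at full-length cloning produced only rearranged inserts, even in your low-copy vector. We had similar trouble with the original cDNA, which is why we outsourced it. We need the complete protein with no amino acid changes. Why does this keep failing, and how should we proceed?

The likeliest cause is a sequence that E. coli cannot tolerate, and optimizing for HEK cells does not necessarily fix that. Cryptic bacterial promoters can drive toxic expression of membrane segments, so only rearranged clones survive, and repeats can recombine. Expression tools can retain or create both, so I would redesign before trying again, keeping the protein unchanged:

1. Sequence several failed clones. Varied deletions, frameshifts or insertion elements suggest toxicity, while recurring deletions between matching sequences suggest recombination. Breaks at fragment junctions suggest an assembly problem, calling for new overlaps.
2. Unless assembly is at fault, resynthesize with synonymous codons as different as possible from the native cDNA, breaking ties away from the failed design. This can stabilize sodium channel genes, probably by disrupting unrecognized troublesome motifs, but is unproven for your channel.
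3. Remove predicted bacterial promoters, internal ribosome binding sites, repeats, extreme GC content and rare codon runs, and add a bacterial terminator upstream. Confirm the translation and order with automatic optimization off.
4. For extra protection, insert one or two synthetic introns with in-frame stops, at or just before the troublesome region. These interrupt bacterial translation but are spliced out in HEK cells.
5. Assemble in a single-copy BAC or low-copy vector, using a strain such as Stbl2 or NEB Stable at 25 to 30 °C. Pick small, late colonies and avoid saturated cultures.
6. Sequence the whole plasmid from every prep, including after regrowth. After transfection, confirm any splicing by RT-PCR and compare currents with mock-transfected cells, since a stable gene may still express weakly.

If that fails, bypass bacteria by assembling the verified fragments with a promoter and polyadenylation signal in vitro, then amplifying, sequencing and transfecting the product. Before reordering, ask for the four verified subfragments and agree on terms for another failed attempt.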